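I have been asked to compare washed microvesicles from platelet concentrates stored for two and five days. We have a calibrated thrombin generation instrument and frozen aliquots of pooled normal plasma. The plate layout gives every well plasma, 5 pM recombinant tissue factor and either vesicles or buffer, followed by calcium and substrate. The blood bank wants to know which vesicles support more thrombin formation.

The usual approach is to run untreated plasma, which fails when vesicles are the only trigger. Tissue factor pathway inhibitor then damps weak samples into unfinished, poorly repeatable curves, and I would need blocking antibodies and plasma from low-contact-activation tubes. Here, however, every well receives 5 pM tissue factor. That supplies a strong start, while the vesicles mainly provide membrane surface, so the weak-trigger problem does not apply. I will use the pool untreated, run duplicates with calibrators and buffer controls, and compare peak thrombin as usual.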